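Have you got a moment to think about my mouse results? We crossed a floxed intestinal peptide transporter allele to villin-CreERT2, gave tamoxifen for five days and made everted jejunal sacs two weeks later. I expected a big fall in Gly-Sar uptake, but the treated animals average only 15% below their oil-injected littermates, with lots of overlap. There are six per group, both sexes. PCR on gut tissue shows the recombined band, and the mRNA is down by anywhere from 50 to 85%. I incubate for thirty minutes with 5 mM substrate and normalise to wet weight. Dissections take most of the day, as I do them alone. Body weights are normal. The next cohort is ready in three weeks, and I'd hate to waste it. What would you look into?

My best bet is that the assay is hiding a real loss of transport. Assuming this is PepT1, 5 mM Gly-Sar is well above its Km of roughly 1 mM, and thirty minutes lets leak and trapped fluid contribute much of the signal. I'd work through these in order:

1. Isolate carrier-mediated uptake. Try 0.1 to 0.5 mM Gly-Sar for two to five minutes at pH 6.0 and 37 °C, checking linearity. Measure tissue uptake after ice-cold rinses, since little will reach the serosal fluid that quickly. Include labelled mannitol to correct for adherent fluid, and subtract uptake in adjacent sacs given 20 to 50 mM Gly-Leu, with osmolarity matched.

2. Keep the tissue fresh. Everted mouse jejunum deteriorates quickly, so kill one mouse at a time and start incubating within about ten minutes, in oxygenated buffer. PepT1 also has a daily rhythm, so run sex-matched treated and control pairs in the same two-hour window over several days, always using the same segment.

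3. Measure the remaining protein. A recombined band only shows that some cells recombined, and your mRNA results suggest incomplete deletion. Blot jejunal mucosa and stain a Swiss roll for patches of positive epithelium. Two weeks is ample for enterocyte turnover, so waiting longer is unlikely to help.

This week, plot each animal's uptake against its mRNA and dissection time, then pilot the short assay on two or three spare controls. If Gly-Leu blocks little uptake under your old conditions but most under the new ones, the assay was the problem. If it blocks little under either, compare uptake and protein with wild-type mice of the same background. Though less likely, a weakened floxed allele or leaky Cre could leave your oil controls already impaired despite normal weights, narrowing the gap. If protein persists in treated mice, try 75 to 100 mg/kg of fresh, fully dissolved tamoxifen daily for five days, within your approved protocol. Should sacs remain noisy, switch to everted rings, which give more replicates per mouse.

For the next cohort, include tamoxifen-treated, Cre-negative floxed littermates to control for the drug, and save tissue beside every sac so you can relate uptake to protein.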